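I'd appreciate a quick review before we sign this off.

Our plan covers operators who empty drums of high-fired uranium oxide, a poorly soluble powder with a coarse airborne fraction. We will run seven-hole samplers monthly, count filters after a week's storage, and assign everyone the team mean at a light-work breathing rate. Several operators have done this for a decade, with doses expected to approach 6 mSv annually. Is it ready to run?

Every number in your plan descends from the same filters, and nothing compares them with what reaches a person. A method with no independent reference can be consistently wrong while looking reassuringly stable.

Your heads may undersample large particles, the mean may conceal whoever leans into the drums, and the lifting may be heavy work. Similar weaknesses probably help explain why thorium bioassay in mineral sands workers can give three to four times the air-based intake. That ratio doesn't transfer to uranium, but I would suspect that your highest doses will be understated.

Add a check before signing. Have the long-serving operators give repeated 24-hour urines, with lung counts if sensitive enough. Confirm first that the expected signal exceeds detection limits and dietary background. Interpret it with the ICRP uranium model, varying the dissolution rate, and compare intakes over the same period. Agreement would support your air programme. Meanwhile, validate the head at your measured particle size, sample individuals repeatedly, review the grouping if its geometric standard deviation reaches 2.5, and use 1.7 m³/h for heavy tasks.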